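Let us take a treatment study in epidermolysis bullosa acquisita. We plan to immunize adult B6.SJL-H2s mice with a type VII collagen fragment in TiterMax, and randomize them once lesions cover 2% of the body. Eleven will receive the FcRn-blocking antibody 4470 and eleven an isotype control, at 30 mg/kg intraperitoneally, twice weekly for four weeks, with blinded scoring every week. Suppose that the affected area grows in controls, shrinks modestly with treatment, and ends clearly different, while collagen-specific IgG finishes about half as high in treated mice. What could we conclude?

Your two readouts respond to different things. Affected area reflects the balance between new antibody-driven injury and healing, while the serum assay reflects collagen-specific IgG production minus clearance. If FcRn blockade did nothing, both arms should follow the same worsening course with similar titres, since they were randomized at the same disease threshold and receive the same dose of immunoglobulin.

One concern is that TiterMax keeps stimulating antibody production, which could offset faster clearance in this strain. But FcRn blockade shortens IgG survival however much is being made, and both arms carry the adjuvant. To hide the effect, production would have to rise selectively in treated mice enough to cancel the extra loss. Halved titres and diverging lesions show that this has not happened, although continued synthesis may help explain why the improvement is modest.

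Another is that the score can include things other than active disease, such as adjuvant-site ulcers, scratching and slowly resolving hair loss. These could mimic benefit only if they were concentrated in controls, which randomization and matched injections make unlikely. Slow regrowth would, if anything, understate improvement. Nor would skin scoring artefacts explain the lower autoantibody level.

You could therefore conclude that 4470 treats established experimental epidermolysis bullosa acquisita in these mice, halting progression and producing partial regression over four weeks while roughly halving circulating collagen-specific IgG relative to controls. Faster clearance of pathogenic IgG is the likeliest explanation, although the design does not separate it from any contribution of FcRn to immune-complex handling. The result supports FcRn as a therapeutic target, but does not establish restored tolerance or lasting remission after dosing stops.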